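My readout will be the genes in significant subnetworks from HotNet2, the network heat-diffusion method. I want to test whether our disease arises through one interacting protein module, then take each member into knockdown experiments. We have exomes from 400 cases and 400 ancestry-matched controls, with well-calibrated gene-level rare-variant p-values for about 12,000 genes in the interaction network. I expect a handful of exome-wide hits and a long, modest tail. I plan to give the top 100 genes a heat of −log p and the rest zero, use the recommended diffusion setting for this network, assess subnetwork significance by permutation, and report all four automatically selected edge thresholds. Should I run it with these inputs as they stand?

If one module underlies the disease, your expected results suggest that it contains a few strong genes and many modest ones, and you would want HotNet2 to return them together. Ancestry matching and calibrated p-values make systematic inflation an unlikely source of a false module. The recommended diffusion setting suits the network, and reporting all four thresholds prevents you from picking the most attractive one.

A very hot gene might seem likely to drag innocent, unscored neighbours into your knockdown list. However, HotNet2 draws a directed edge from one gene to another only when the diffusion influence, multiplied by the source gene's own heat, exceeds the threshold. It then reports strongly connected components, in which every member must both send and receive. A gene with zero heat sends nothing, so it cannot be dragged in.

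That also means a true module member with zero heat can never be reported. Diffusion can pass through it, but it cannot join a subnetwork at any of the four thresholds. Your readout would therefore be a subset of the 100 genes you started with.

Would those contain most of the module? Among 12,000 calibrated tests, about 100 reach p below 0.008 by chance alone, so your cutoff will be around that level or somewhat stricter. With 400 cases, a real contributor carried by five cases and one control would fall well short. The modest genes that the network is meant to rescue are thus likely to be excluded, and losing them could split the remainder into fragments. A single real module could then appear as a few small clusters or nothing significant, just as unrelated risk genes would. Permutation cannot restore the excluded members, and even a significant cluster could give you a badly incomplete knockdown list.

Yet the same arithmetic raises a more expensive problem, which is how many of your 100 genes belong there at all. If chance can nearly fill the list, most entries will be noise, with heats much like those of modest true members. Interaction networks are well connected, so some will sit beside a real hit and be reported with it. The subnetwork could be significant while many of its members waste a knockdown. Going further down the ranking would recruit from an even poorer pool.

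There is thus a trade between completeness and reliability, and your numbers cannot tell me where it balances. The answer is empirical, and rests on limited simulation work. At sample sizes like yours, heating 50 or 100 genes tends to make false members the majority, whereas about 20 gives much cleaner subnetworks. Heating only significant hits gains little over testing genes singly and may leave too few for the program to run.

I would shorten the list before running. Assign −log p heat to genes with q below 0.5, topping up to the best 20 if necessary, and keep your other settings. Look at each reported member's case and control carrier counts to spot those included mainly through their neighbours, and describe any module as possibly incomplete.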